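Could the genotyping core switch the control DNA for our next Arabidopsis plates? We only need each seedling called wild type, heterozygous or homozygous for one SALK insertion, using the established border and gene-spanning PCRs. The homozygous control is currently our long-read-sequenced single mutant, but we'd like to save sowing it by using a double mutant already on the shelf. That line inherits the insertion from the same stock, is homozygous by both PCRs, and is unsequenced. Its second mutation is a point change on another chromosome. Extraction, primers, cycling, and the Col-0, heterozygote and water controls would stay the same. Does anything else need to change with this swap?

The border PCR registers a junction between the T-DNA and its flanking sequence, while the gene-spanning PCR registers an uninterrupted allele. The homozygous control is there to show the pattern expected when both copies carry the insertion, namely a border band and no spanning band. For the double mutant to serve, it needs the same junction, no wild-type copy at that locus, and nothing else that interferes with amplification.

Each of those is supported. The insertion comes from the same stock, so the junction and product size should be identical. The line has already tested homozygous with the very reactions for which it will be a control. Its second mutation is a point change on another chromosome, so it cannot alter the primer sites or the sequence between them. Even if that mutation changes how the plant grows, you are scoring bands, and the border product shows that the line yields amplifiable DNA.

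What you give up is the long-read sequence. SALK lines can carry extra insertions or rearrangements, and those could matter if you were attributing a phenotype to this gene or describing the structure of the locus. Your three genotype calls depend on neither, and sequencing the control would not establish what else is in the seedlings anyway. There is also the general risk that a failed spanning reaction makes a heterozygote look homozygous, but the Col-0 and heterozygote controls still show whether that reaction worked on each run, and the water control still reports reagent contamination. A side-by-side comparison with the single mutant would cost you the sowing only to repeat a result you already have.

Go ahead and use the double mutant as the homozygous control. Nothing else needs to change.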